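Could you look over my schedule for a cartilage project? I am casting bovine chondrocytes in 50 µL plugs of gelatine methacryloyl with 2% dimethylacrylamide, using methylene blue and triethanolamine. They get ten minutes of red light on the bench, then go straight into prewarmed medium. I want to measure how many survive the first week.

Move curing and washing to 4 °C. Most of the dimethylacrylamide can remain free after the plugs set, and warmth makes it much more toxic, so speed is insufficient. Wash twice for ten minutes in 3 mL of cold medium per plug, replace the medium, and only then incubate.

Confirm that a cell-free plug holds together for an hour at 37 °C. Standardise chilling time and measure stiffness, which chilling can raise. Protection has only been shown in fibroblasts, so check your chondrocytes' cold tolerance and stain on days 0, 1 and 7.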